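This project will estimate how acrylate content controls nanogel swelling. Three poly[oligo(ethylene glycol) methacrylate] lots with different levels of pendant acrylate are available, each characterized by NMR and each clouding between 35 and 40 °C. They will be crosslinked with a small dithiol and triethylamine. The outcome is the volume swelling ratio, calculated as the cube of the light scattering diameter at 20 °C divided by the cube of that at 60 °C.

Swelling ratios require intact networks. We will therefore premix polymer, dithiol (one thiol per acrylate) and catalytic amine in tetrahydrofuran, drip this into three volumes of stirred deionized water at 70 °C, and heat for two hours, vented in a hood. Entirely aqueous preparation can give equally small particles that dissolve when cooled, probably because the reagents remain outside. As this route is supported by only one copolymer, every lot must show reversible swelling. Batches whose cold scattering approaches background will be reported as not effectively crosslinked and assigned no ratio.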